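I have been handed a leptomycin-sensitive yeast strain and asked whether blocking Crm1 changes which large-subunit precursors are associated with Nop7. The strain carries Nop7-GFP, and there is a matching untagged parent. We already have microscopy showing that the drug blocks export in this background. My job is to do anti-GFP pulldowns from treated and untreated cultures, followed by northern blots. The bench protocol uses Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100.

A pulldown reports only the associations that survive its buffer, and an exportin can have different needs from an assembly factor on the same particle. With Crm1 as bait, this Tris mixture can leave every pre-rRNA at background. For that job I would use the complete phosphate/NaCl formulation with EDTA, fluoride, vanadate and 0.2% NP-40.

Here the GFP is on Nop7, a regular pre-60S assembly factor. Crm1 matters only as the drug's target in living cells, and I do not need it attached to anything after lysis. The bench protocol therefore stands.

I will divide each growing culture, give one half leptomycin B under the conditions used for the microscopy, and give the other half solvent. After chilling the cells for five minutes with 0.1 mg/ml cycloheximide, I will break them in the usual cold buffer with protease and RNase inhibitors. Then I will clear the extracts, equalize them by A260 and save inputs. Those inputs matter especially here, because an export block can alter precursor abundance without altering Nop7 binding.

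Each extract gets 25 µl of anti-GFP beads for two hours at 4°C, followed by four washes in that same buffer. I will use a fifth of the beads to check Nop7 recovery and prepare RNA from what remains. Inputs and bound RNA will go on one northern blot, probed for 27S and 7S, with 20S as a small-subunit comparison.

My first check will be that untreated Nop7-GFP enriches 27S over the untagged parent. If it does not, I will examine bait recovery and RNA quality before interpreting the drug. If it does, I will calculate bound over input for each precursor, adjust for recovered bait, and compare treatments across independent cultures.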